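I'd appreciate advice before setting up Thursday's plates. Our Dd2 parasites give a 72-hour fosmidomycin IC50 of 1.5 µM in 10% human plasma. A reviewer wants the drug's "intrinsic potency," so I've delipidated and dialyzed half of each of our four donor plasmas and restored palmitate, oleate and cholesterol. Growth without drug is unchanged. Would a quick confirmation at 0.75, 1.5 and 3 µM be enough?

Your add-back contains no prenols. Under fosmidomycin, parasites draw protection from these lipids, probably geranylgeraniol, even in 10% plasma, and untreated growth won't reveal their loss. Expect an IC50 near 0.5 µM, below all three proposed doses. That threefold reduction is tentative, so test doubling steps from about 0.03 to 8 µM. Assay each donor's whole portion concurrently and report the geometric mean of the whole/delipidated IC50 ratios. Tell the reviewer that the value remains medium-dependent: extraction leaves some salvage operating, and lipid-rich albumin also supports it.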